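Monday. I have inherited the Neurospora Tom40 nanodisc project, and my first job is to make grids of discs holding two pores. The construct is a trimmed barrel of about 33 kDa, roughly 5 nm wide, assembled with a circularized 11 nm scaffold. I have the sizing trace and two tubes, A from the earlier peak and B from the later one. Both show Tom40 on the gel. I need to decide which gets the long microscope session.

My instinct says A, but this belt cannot grow. Two pores need 10 nm and the bilayer offers about 9, so they would make a tight oval. The second pore evicts 2 × 20 nm² / 0.6 nm², or about 65 lipids. That is 45 kDa out for 33 kDa in, so pairs could run later, even where singles in a smaller scaffold run. B is my tentative choice. There is little precedent, so I will screen both tubes separately and count pores in the class averages before committing the session.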